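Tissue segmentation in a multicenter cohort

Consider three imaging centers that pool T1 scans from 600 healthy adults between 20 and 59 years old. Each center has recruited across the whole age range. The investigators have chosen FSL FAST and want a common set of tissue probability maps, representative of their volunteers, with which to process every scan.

The customary procedure is to segment with MNI priors and average the warped results, but this gives every center a similar bias, and averaging cannot cancel an error that all scans share. Restricting MNI priors to initialization offers no protection and can be less accurate than using none.

The source segmentations must therefore be prior-free. Obtain them in native space from bias-corrected, extracted brains, and screen the partial volume maps for common errors. Sort participants into five- or ten-year bands. In each band, normalize gray matter intensity, align rigidly to MNI and form a mean image. Alternate nonlinear registration and averaging at increasing resolution until the root mean square difference between rounds stabilizes. The partial volume maps, transformed accordingly and averaged tissue by tissue, become the priors.

Finally, resegment each brain with its own band's registered priors (`-A`, with the transform in `-a`). Set `-P`, since age matching has no established benefit when confined to initialization.

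This recommendation rests on limited evidence, mainly from younger healthy adults. Verify it at each center on held-out scans, calculating Dice overlap, 2|A∩B|/(|A|+|B|), between automatic and manual masks for each tissue.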